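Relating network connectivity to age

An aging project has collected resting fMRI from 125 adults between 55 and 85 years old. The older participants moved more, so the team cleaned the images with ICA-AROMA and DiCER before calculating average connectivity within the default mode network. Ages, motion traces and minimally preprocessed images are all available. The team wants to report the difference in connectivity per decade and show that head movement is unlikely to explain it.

The customary analysis cleans the images once, fits a slope and quotes a confidence interval, but this hides how far the answer would move if the same images were cleaned again. ICA is initialized at random, so the discarded components vary. DiCER then works on different residuals and widens the variation. In a sample this large, the average association between motion and connectivity can still swing by about a tenth, even crossing zero. The age slope comes from those same changeable connections.

The remedy is to replicate the entire chain, from ICA to slope, about ten times.

First, fix the sample, minimal preprocessing, atlas, DiCER options and statistical model. Generate ten ICA-AROMA outputs per person under different seeds, noting each seed and checking that the decompositions are not duplicates. Reusing one seed would only reproduce one accidental outcome.

Next, give every replicate its own tissue regression, DiCER fit, filtering and connectivity estimates, and fit the age model to each. Keep the matrices apart, since their average represents a different cleaning procedure.

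Then check motion in each replicate by correlating every connection with mean framewise displacement across people (QC-FC). Record the signed mean, the median absolute value and the rank correlation with distance between regions. Confirm that familiar networks remain distinct. Make these checks for one to five DiCER iterations, as heavier cleaning can tighten QC-FC while harming stability and useful signal.

Report the mean and range of the slope and of each motion summary. With K replicates and standard deviation s, the algorithmic standard error is s/√K. Add replicates until it is small compared with the effect or pipeline difference being claimed. Obtain sampling uncertainty separately by resampling participants and recalculating the replicate-averaged slope.

Finally, compare with a deterministic alternative, such as motion regression with aCompCor, using the same resamples for both. If its score falls within the replicate range, their ranking depends on the run. Likewise, disclose any age effect that appears in only some replicates. How much age slopes vary is not established, and the replicates supply that answer for the data in hand.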